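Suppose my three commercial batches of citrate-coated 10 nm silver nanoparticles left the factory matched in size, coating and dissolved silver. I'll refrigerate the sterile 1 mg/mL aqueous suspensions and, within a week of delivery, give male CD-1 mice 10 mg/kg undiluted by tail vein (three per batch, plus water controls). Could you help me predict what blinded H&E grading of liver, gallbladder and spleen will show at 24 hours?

I first wonder whether the particles could clump before injection, since larger silver particles dissolve more slowly and tend to be less acutely toxic. To distort the comparison, a substantial share of one batch would have to aggregate. Citrate keeps particles apart by charge repulsion, which works well in water with little salt. These suspensions are sterile, refrigerated, used within a week and never diluted in saline, so I see little reason for that to happen unless a vial freezes. A quick absorbance check near 390 to 400 nm would confirm their condition. Changes on contact with blood should affect all batches alike.

I also consider the vehicle. The dose requires 10 mL/kg, roughly 0.3 mL per mouse, and that much water can cause some transient haemolysis. It is unlikely to produce appreciable liver necrosis, and the controls receive the same load.

Liver and spleen macrophages should capture much of the dose. Particles this small release silver ions readily, and biliary excretion exposes the gallbladder, so I expect real injury at 10 mg/kg.

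My prediction is a similar pattern of acute hepatobiliary damage in all three batches. The liver should show hepatocellular necrosis, probably midzonal and often haemorrhagic, with some pigment in Kupffer cells. The gallbladder should show congestion, oedema and haemorrhage in its wall. Splenic changes should be milder, mainly red pulp congestion, and controls should be essentially normal. Severity may vary noticeably between mice, but I expect overlapping grades with no consistent batch ranking. I would monitor closely, since some animals may become ill before 24 hours.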